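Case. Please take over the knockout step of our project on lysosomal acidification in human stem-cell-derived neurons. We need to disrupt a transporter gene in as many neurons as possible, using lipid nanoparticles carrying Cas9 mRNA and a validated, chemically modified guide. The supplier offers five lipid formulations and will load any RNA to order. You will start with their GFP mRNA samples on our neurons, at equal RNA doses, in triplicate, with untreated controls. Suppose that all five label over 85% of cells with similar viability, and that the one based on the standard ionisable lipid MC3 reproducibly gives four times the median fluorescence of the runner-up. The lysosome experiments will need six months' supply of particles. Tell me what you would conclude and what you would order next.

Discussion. The number I would have is median green fluorescence. To produce it, a particle must package a short mRNA, enter a neuron and release its cargo for translation. The number I need is the fraction of neurons with both alleles disrupted. Could the first be four times higher without the second improving?

A few very bright cells cannot explain a median, and all five formulations reach over 85% of cells. Selective survival is unlikely with similar viability, and the replication argues against chance. So I believe MC3 delivers GFP mRNA best.

But the particles I order will be different particles. Cas9 mRNA is roughly four and a half kilobases against about one for GFP, and it must travel with a small, chemically modified guide. RNA helps assemble a lipid nanoparticle, so changing it can alter loading, structure and release differently for each lipid mixture. The guide's validation tells me that it cuts, but nothing about how it packages. The ranking could therefore reverse. Editing also has a ceiling, since extra GFP keeps making a cell brighter while extra Cas9 does nothing useful once both alleles are disrupted. All five might tie.

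Would MC3 still be a harmless default in a tie? Not necessarily. That brightness requires escape through endosomal membranes, and I know MC3 to be a slowly degraded weak base. Either membrane damage or lingering lipid could disturb lysosomal pH without killing anything. That is only a risk, and it may fade before we measure, but it touches the very thing we study.

I am confident that the GFP result cannot justify six months' stock, although MC3 may yet win. I will order small batches of all five loaded with the real Cas9 mRNA and guide, and compare disruptive allele frequencies by sequencing our neurons across a short dose range. For the best editor, I will compare lysosomal pH after a control-guide version with that of untreated cells, on the intended assay day. The bulk order goes to the strongest editor that leaves that baseline intact.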